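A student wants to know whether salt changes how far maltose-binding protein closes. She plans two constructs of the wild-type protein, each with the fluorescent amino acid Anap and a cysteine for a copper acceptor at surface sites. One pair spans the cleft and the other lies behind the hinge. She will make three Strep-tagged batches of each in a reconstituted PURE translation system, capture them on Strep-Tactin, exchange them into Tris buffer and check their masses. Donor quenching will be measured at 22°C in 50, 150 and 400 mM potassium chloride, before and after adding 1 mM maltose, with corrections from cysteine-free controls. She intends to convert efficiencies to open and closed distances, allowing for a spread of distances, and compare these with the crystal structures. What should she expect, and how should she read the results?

Maltose should bring the sites across the cleft together and increase quenching, while the pair behind the hinge should move apart and quench less. Changes of several ångströms are plausible, depending on the sites. Salt will probably alter the endpoints only slightly, because closure is held largely by hydrogen bonds and aromatic stacking around the sugar.

The apparent open state would be misleading if sugar were already bound, a real risk for wild-type protein taken from cells or eluted from amylose. A defined PURE reaction followed by Strep-Tactin capture offers no obvious source of it. Too little maltose could likewise make weaker binding look like incomplete closure, but 1 mM is roughly a thousand times the dissociation constant and should far exceed the protein concentration. Even a tenfold loss of affinity would leave about 99 percent bound.

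Competition during synthesis and labelling also looks manageable. Termination at the Anap codon would lower yield, but truncated or misincorporated products should show in the mass checks, and buffer exchange removes the reducing agents that would consume the acceptor reagent. Any remaining unlabelled protein would lengthen apparent distances, though similarly at each salt concentration. Direct effects of chloride, maltose or free copper on Anap are largely covered by the cysteine-free controls. A salt-dependent change in donor quantum yield would affect the Förster distance only through its sixth root.

She should go ahead as designed and judge the open-to-closed change at each salt concentration against the scatter among batches. Reduced closure should shrink the response of both pairs, whereas a shift in only one more likely reflects local probe behaviour. Offsets of a few ångströms from the crystal structures are unsurprising given the linkers and assumed distance spread. If both responses hold steady, salt has no effect on closure within her resolution.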